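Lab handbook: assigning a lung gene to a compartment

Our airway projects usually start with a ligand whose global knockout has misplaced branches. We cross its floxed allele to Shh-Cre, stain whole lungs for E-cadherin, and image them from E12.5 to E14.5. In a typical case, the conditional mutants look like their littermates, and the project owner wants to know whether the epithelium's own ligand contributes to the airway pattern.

Most people would declare the epithelial ligand dispensable and turn to the mesenchyme. However, starting early does not make deletion complete, and spared cells can secrete enough to conceal a defect.

1. Measure loss during branching, using sorted epithelium or an in situ probe within the floxed exon. Reporters show recombination only at their own locus.
2. Repeat with an independent driver, such as Sox9-Cre, and include Cre-only controls. A later driver may delete your allele better. If loss is partial, consider flox/null animals, which need just one recombination per cell.
3. Score angles and normalized spacing at several stages, and report the fraction of embryos affected. Concentrate on branches formed after Cre onset, since earlier ones may be spared.
4. If drivers disagree, compare efficiencies and domains. Sox9 is also expressed in cartilage precursors.
5. Until timely, near-complete loss is shown, ideally with two drivers agreeing, report "no defect detected" for that genotype and those stages, adding that an epithelial requirement remains possible.

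Results differ among labs and neither driver is always better, so run step 1 for every allele.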